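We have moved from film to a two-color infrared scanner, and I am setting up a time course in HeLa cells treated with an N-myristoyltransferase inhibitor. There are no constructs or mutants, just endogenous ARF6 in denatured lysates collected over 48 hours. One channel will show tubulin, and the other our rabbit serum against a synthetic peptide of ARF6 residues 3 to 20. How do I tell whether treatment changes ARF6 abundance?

Measure abundance with an antibody against a distant ARF6 epitope. Your serum may barely recognize myristoylated ARF6, even denatured and with Gly2 outside the immunogen, whichever scanner you use. As unmodified protein replaces it, the band could brighten without any increase in total ARF6.

Support for this effect is limited, so check your serum. Probe dilutions of unmodified and myristoylated ARF6, verified by intact mass, with both antibodies. If the modified standard gives a much lower ratio of peptide signal to distant-epitope signal, your serum mainly tracks unmyristoylated protein.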